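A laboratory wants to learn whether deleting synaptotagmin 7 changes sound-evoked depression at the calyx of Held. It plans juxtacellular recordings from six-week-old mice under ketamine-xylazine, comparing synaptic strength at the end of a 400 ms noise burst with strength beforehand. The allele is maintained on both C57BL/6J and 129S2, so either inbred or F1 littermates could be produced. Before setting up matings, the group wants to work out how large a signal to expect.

Let R be the fraction of vesicles available. Firing at rate r removes a fraction f per spike, and the pool refills with time constant τ:

dR/dt = (1 − R)/τ − frR.

At steady state, R = 1/(1 + fτr). The baseline is recorded at the spontaneous rate s and the burst's end at the evoked rate e, so their measured ratio is:

R(e)/R(s) = (1 + fτs)/(1 + fτe).

As s approaches e, this tends to one whatever the deletion does to f or τ. The matings must therefore keep s low.

That means pure C57BL/6J littermates, whose cells average around 20–25 Hz. The F1 would retain its hearing longer, but fires over twice as fast and shows hardly any further depression.

The equation also applies cell by cell. Plot the ratio against s, compare genotypes separately below and above 20 Hz, and confirm that s and e are similar between genotypes. Quiet controls should reach about 0.6. Check this early, because the strain evidence is sparse and tonic depression is an inference.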